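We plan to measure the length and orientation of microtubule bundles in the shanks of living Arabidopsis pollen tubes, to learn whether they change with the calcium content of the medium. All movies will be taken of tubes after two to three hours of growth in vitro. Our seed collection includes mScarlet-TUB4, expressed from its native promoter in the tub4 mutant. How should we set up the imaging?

Use the mScarlet-TUB4 line. Tagged tubulins cause trouble in Arabidopsis pollen grains, where they stay largely diffuse, and a project that included grains would call for LAT52::mCherry-MBD, the MAP4 microtubule-binding domain reporter. These movies cover only tubes, where mScarlet-TUB4 does label filaments.

1. Germinate two or three lines, if available, and look for shank bundles at 2 hours. Labelling results differ between labs, so it pays to see them on our own microscope.
2. Treat one sample with 1.5 μM oryzalin for 15 minutes and another with matching DMSO. Bundles that vanish only in oryzalin are microtubules.
3. Divide pollen from one passing line among the calcium treatments, so that differences between lines cannot pass for calcium effects.
4. Image at a fixed distance behind the tip, because the shank holds long bundles and the subapical region holds short microtubules.
5. Keep growth time and acquisition settings constant, so that bundles are equally detectable in every medium.

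Then measure bundle lengths and angles directly from the mScarlet-TUB4 movies.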